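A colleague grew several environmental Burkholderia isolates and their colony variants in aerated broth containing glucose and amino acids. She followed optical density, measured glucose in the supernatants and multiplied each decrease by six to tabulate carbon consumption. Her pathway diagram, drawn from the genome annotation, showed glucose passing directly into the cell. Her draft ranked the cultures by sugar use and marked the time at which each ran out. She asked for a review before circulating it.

The measurements support a table of glucose disappearance, but they do not yet support the ranking or the exhaustion times. Six times the glucose lost is a ceiling on sugar carbon consumed, and the real amount could be close to zero.

The missing quantity is extracellular gluconate, an oxidation product that carries all of glucose's carbon and gives no signal in a glucose assay. The diagram offers no protection, because Burkholderia can make gluconate without any gene being annotated as glucose dehydrogenase. The temporary pool may be around a third of the supplied sugar in one variant and around nine tenths in another. Meanwhile, cells can grow on amino acids and turn to the gluconate later. Evidence for these proportions is limited, so they cannot be used to repair her table.

The revision should proceed as follows.

1. She should gather uninoculated broth and cell-free samples spanning early growth to stationary phase, with short intervals near glucose depletion. Late samples alone may contain no trace of a large earlier pool.

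2. She should quantify both glucose and gluconate in every sample, enzymatically or by proton NMR with an internal standard, and check for 2-ketogluconate.

3. She should replace the consumption column with 6 × [S(0) − S(t)] mmol/L, where S is the summed concentration of those compounds in mM. This is the change that could reorder her cultures.

4. She should display each compound and S against growth, use the replicates to establish when S first drops, and move each exhaustion mark to where S runs out.

5. She should confirm that biomass is reasonable given the removal of sugar, amino acids and any organic acids, remembering that consumption also covers respiration and other secreted products.

Her original calculation would be reasonable for any culture shown to have negligible oxidation products throughout growth. Until then, the draft should report only glucose remaining or lost.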